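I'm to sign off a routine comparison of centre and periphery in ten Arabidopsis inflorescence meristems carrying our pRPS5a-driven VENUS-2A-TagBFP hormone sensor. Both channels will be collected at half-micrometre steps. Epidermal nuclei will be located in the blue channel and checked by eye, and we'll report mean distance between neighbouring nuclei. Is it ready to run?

Two channels compared across regions make me think of normalisation errors, which arise when a signal and its reference don't keep in proportion. In this design, VENUS/TagBFP sags at the centre even without a degron, for unknown reasons. Anyone reading that as hormone response could overestimate stem-cell signalling unless they mapped a nondegradable line.

But that error needs one intensity to be divided by another, and our output is a distance between coordinates. TagBFP only tells us where the nuclei are, and VENUS never enters the calculation.

The plan can run as written. I'll locate the nuclei, average neighbour distances within each region, and compare centre with periphery as paired measurements from each plant.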